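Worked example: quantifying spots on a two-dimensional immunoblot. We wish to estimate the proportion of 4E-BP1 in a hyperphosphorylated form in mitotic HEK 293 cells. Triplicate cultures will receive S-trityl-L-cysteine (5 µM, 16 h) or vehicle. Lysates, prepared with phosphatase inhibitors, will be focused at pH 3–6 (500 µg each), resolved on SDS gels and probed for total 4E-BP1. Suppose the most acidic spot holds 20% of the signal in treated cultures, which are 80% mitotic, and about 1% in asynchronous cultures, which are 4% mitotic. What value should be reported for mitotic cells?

Let's treat each culture as a mixture, calling the spot's share M in mitotic cells and I in interphase cells. The treated culture gives 0.80M + 0.20I = 20%, and the asynchronous culture gives 0.04M + 0.96I = 1%. Solving these, we get M = 25% and I = 0%.

Before accepting that, we should ask whether hours of arrest have manufactured the pattern. Arrested cells sustain mitotic kinase activity far longer than normal, so they could accumulate phosphates that a passing mitosis never acquires. But the asynchronous culture gives us a check, because its mitotic cells have seen no drug. If they also carry 25%, we expect 4% of 25%, or 1%, which is what we see. If arrest had inflated the share severalfold, we would expect only a few tenths of a percent, unless interphase cells happened to supply the remainder. A faint 1% spot is imprecise, so we can't exclude a modest difference, but nothing here suggests a large one.

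We are also weighting by cell number, whereas the blot weights by 4E-BP1 content. Mitotic cells are larger than the average interphase cell. If they held 1.5 times as much 4E-BP1, they would supply about 86% of the treated signal, and our estimate would become roughly 23%. That hardly changes the answer.

So we report that about 25% of 4E-BP1 in mitotic cells is in the most acidic, hyperphosphorylated form, with essentially none in interphase. We state that this comes from the measured 20% in S-trityl-L-cysteine-arrested cultures, corrected for their 80% mitotic index, and that the asynchronous value is consistent with a similar share in normal mitosis.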